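When success takes several steps, evidence that the first went well tends to overstate it, because later failures go uncounted.

Consider bacterial spores given a plasmid encoding a fluorescent surface protein. Almost all may inherit its drug resistance, yet many stay dark. The protein must also be made, mature and remain attached, and why labelling fails is unsettled.

Likewise, a bacterial gene containing a variable repeat is often scored as active whenever it can be read through in frame. But a repeat longer by three bases adds an amino acid, which can inexplicably disable the enzyme.

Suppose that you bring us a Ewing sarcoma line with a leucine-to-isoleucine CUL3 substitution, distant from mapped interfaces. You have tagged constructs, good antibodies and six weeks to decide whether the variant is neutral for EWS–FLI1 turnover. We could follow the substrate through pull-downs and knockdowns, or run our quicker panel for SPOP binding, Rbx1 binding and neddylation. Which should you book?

The panel resembles drug resistance in showing that the equipment is present. The substitution resembles the extra amino acid in looking harmless on paper. Neither reports on substrate capture, so together they could certify an inactive ligase. Unlike a dark spore, it would give no visible warning.

Book the substrate work. A conservative change outside known interfaces can impair degradation while the whole panel reads normal, apparently by weakening the adaptor's binding to substrate. Evidence is limited, and yours may prove fine.

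We will first compare EWS–FLI1 abundance with vector, wild type and variant, matching CUL3 and SPOP expression. After a short proteasome block, we will measure substrate per recovered SPOP in each condition. Please also supply several wild-type lines, so that we can deplete CUL3 and SPOP separately and see whether substrate rises in your line as it should in theirs.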